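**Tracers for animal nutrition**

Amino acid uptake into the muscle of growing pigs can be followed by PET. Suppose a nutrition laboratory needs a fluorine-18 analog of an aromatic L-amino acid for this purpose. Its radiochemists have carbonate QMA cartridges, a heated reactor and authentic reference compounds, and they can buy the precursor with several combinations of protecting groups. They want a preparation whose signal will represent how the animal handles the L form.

The most important decision is the purchase. During heated labeling, base can remove the alpha proton and scramble the stereocenter. An N-Boc methyl ester is likely to lose nearly all its enantiomeric excess (ee), while an N-Boc tert-butyl ester may lose a tenth to a quarter. An N-trityl tert-butyl ester can survive essentially unchanged even with hydroxide, probably because its proton is less exposed and less acidic. Choose that precursor. Where a methyl ester product is required, trityl protection or later esterification may serve, but each needs validation.

Gentler elution is a poor substitute. Tosylate exchanges with basic anions on the resin and scarcely improves the Boc methyl ester's outcome. Conditioning with bicarbonate, though intuitive, yields a more basic eluate than rinsing with water.

To label using tosylate, pass 2 mL of water through a 46 mg cartridge and load the fluoride. Wash with 0.5 mL of anhydrous methanol, then release the activity with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol. Remove the solvent at 60 °C for 5 minutes under argon and reduced pressure. Introduce the precursor in 0.5 mL of anhydrous acetonitrile and heat, initially for 5 minutes at 85 °C.

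Next, establish chiral HPLC separation with a racemate and integrate both precursor and product peaks, taking ee = 100 × (S − R)/(S + R). Unresolved esters are hydrolyzed in 6 M HCl for 10 minutes at 120 °C, neutralized, and examined on a teicoplanin column. A standard of known ee, hydrolyzed alongside, reveals any loss caused by the analysis.

Other cartridge treatments can be screened without radioactivity by measuring the pH of 4 mg of the salt in 0.5 mL of water before and after passage. Nonbasic counterions also require a labeling yield check. Aqueous pH only suggests behavior in acetonitrile, and the precursor ranking is approximate, so measured product ee decides acceptance.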